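A weak DNA signal for Histophilus somni might persuade you that it barely grows in broth inoculated with a cattle swab. But if the broth was harvested when the faster bacteria stopped multiplying, this species was still hours from its peak.

Fly brains can mislead in the same way. Potassium chloride induces their activity-regulated genes more slowly than light-driven firing does, for reasons still unknown, so the customary one-hour sample misses many. In both, a borrowed sampling time understates eventual capacity.

**Exercise**

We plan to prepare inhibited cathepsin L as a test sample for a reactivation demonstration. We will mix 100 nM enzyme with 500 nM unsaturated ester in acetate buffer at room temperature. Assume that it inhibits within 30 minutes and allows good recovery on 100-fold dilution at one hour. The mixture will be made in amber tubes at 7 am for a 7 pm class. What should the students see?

**Solution**

The expectation of recovery rests on one early observation, which cannot distinguish a change that never comes from one that comes late. Full inhibition matches the broth's plateau, while permanent inactivation matches the lagging species or genes. The one-hour test may therefore overstate what remains recoverable by evening, and students could see almost nothing.

A mild Michael acceptor can suppress cathepsin L rapidly and then become irreversible over hours, probably as a tight complex slowly forms a covalent bond. Progress curves cannot say whether this ester will. Rehearse with 1-hour and 12-hour mixtures, diluting into substrate at five times Km. Compare each with equally old vehicle-treated enzyme, as ageing alone can remove about 40% of activity. Present the ester as reversible only if relative recovery stays high and steady.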